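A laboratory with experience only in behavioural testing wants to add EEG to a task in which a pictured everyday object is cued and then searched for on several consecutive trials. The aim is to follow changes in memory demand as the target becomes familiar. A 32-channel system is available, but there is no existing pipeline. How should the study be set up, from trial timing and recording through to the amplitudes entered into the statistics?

I'd use contralateral delay activity (CDA) as the main measure, since it tracks visual working memory and typically falls as a target repeats. Make the late positive complex (LPC) secondary. With pictures, its window can hold a negative slow wave that shrinks with repetition, and recognition can add positivity, so voltage may rise even as demand falls.

After 800 to 1200 ms of fixation, show two objects for 200 ms, about 3 degrees either side of centre, with a coloured frame marking the target. Balance colours and sides. Leave 900 ms blank, then show the search array until response. Use six trials per target and a new object each run. Start with 160 runs (about 80 minutes plus breaks) and 25 participants. A central cue suits people who struggle to fixate, but sacrifices the CDA.

Record at 500 Hz, including PO7/8, P7/8, O1/2, Fz, Cz, Pz, both mastoids and horizontal and vertical EOG. Send cue triggers coding side and repetition, and check their timing with a photodiode.

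Build the pipeline in EEGLAB and ERPLAB, adapting the free ERP CORE scripts, or use MNE if you prefer Python. Filter at 0.1 to 30 Hz, reference to averaged mastoids, remove blinks with ICA and interpolate bad channels. Epoch from −200 to 1100 ms with a precue baseline. Reject errors, blinks during the cue, voltages beyond ±100 µV and horizontal EOG steps above about 20 µV. Plan to replace anyone losing over 30% of trials to artefacts.

Before naming the late component, collapse across repetitions, plot Fz, Cz and Pz separately, and map 475 to 700 ms. A centroparietal positivity suggests an LPC, and a frontocentral negativity the slow wave.

For each person and repetition, export mean CDA (contralateral minus ipsilateral, posterior pairs, 400 to 1000 ms) and signed mean late voltage (475 to 700 ms, Cz for the slow wave, Cz and Pz for an LPC). Score the N2 (200 to 250 ms) and N400 (350 to 450 ms) separately, as they reflect novelty and familiarity. Enter each into a repeated measures ANOVA, with a planned contrast of the first presentation against the last two.

Pilot three people first. Check that averaged horizontal EOG stays below about 3 µV for each cue side, because small glances towards the target can mimic a CDA.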